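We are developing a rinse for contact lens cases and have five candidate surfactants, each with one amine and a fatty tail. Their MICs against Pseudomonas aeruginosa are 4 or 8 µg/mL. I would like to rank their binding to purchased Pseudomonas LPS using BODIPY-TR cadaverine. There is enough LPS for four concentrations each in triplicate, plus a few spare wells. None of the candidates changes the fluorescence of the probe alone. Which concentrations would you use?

Use one eighth, one quarter, one half and one times each MIC. That means 0.5, 1, 2 and 4 µg/mL for the more potent candidates and 1, 2, 4 and 8 µg/mL for the others.

A wider series could mislead you. Singly charged surfactants can respond strongly well below the MIC, then lose signal from around double it, even beneath their critical micelle concentration. Released dye probably quenches itself in micelles containing both surfactant and LPS. Your interference check contained no LPS, so it cannot exclude this.

1. Spend the spare wells titrating one candidate to four times its MIC under the final assay conditions. The suggested range comes from limited evidence with E. coli LPS, and yours may differ.
2. Lower the series if it peaks early, or extend it by doublings if the response remains small and rising.
3. Subtract the LPS-plus-probe baseline, and express each increase as a percentage of the increase with 60 µg/mL colistin.
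4. Report declines exceeding replicate error as suspected quenching, and omit them from fits.
5. Rank the candidates at matched molar concentrations on their rising curves.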